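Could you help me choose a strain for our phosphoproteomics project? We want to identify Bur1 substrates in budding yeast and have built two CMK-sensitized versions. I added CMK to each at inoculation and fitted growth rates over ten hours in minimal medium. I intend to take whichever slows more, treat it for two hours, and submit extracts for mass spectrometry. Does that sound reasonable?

Choose the strain on plates and move your harvest to about 15 minutes. After one dose in liquid, phosphorylation begins to return in roughly a cell cycle. Your fitted rates may mainly describe recovered cells, and a two-hour extract could hide real substrates.

1. Adjust both candidates and their parent to equal density. Spot threefold dilutions, down to isolated colonies, on YPD containing 10 µM CMK and on 0.1% DMSO controls. Inhibition on agar can last for days.
2. Read the plates after two to three days at 30°C. Prefer a candidate that is healthy on DMSO and scarcely grows on CMK. The parent should grow equally on both.
3. Treat that candidate in log phase with 20 µM CMK. Blot Rpb1 linker phosphorylation at 0, 15, 30, 60 and 90 minutes. Findings elsewhere are inconsistent, so confirm your own window before booking the instrument.
4. Collect the proteomics samples within that window, including DMSO and treated-parent controls. If you need longer exposure, try dosing both strains every 20–30 minutes, with another confirming blot.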